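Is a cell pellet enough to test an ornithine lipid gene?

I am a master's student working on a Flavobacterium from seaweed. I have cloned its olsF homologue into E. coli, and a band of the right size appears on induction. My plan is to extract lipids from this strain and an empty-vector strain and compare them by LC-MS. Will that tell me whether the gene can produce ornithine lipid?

Yes, that is the right first experiment. Pellets can give false negatives when the candidate is an adenylating enzyme, such as a GH3-like protein, which needs free fatty acid that the host may lack. Those are best screened in lysate with added substrates, ATP and magnesium. Your gene encodes an OlsF, whose acyl donor is the acyl-ACP that E. coli already makes for its own membranes, so that concern does not apply. Harvest the induced cultures, extract them identically and look for ornithine lipid found only in the olsF strain.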